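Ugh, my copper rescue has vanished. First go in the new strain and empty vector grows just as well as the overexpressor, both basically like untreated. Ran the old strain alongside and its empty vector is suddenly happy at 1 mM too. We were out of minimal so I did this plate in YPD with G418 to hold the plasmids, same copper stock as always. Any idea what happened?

It's almost certainly the YPD. Peptone and yeast extract bind copper strongly, so 1 mM leaves far less available than it does in minimal. Your old strain's empty vector growing happily is the giveaway: there was no stress to rescue, and the new strain hasn't really been tested yet.

Go back to your original minimal recipe and selection. If you need G418 there, use YNB without ammonium sulfate, with 1 g/L monosodium glutamate as the nitrogen source and about 200 µg/mL G418, because ammonium sulfate weakens the selection. Add the copper once the agar has cooled to about 55°C.

Changing the nitrogen source can shift copper toxicity, and strains differ in CUP1 copy number, so try 0, 0.1, 0.25, 0.5, 1 and 1.5 mM. Spot tenfold dilutions of both strains with both plasmids, and compare at a dose where empty vector clearly struggles.

If you're stuck with YPD for now, try roughly 2 to 12 mM in 2 mM steps, and make sure the old strain shows its rescue before judging the new one. I'd only remake the copper stock if the old empty vector also grows at 1 mM back on your usual minimal.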